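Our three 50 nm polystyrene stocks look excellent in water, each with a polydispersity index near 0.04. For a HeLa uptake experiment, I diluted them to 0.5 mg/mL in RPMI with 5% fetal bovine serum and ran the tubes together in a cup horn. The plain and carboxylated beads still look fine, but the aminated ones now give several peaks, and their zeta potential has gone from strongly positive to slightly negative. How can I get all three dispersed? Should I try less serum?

Extra peaks like these arise when beads join into clusters, either through contact with the medium or through the treatment meant to disperse them. Your aminated beads met serum and ultrasound before you measured them, so the reading cannot separate those causes. Sonication can aggregate this surface at settings that work for plain and carboxylated beads, whereas vortexing can leave it mostly single despite the lost charge.

Keep the serum as it is for now. Make a new dilution of each stock and divide it between two tubes. Give one only a vortex and the other your cup-horn cycle, then measure both at once, along with bead-free medium. If the extra peaks appear only after sonication, leave that step out. If both tubes look bad, turn to the medium, bead concentration and stock.

Aim for one main peak near bead size and a polydispersity index around 0.2 or below, allowing different treatments for different surfaces. Repeat the check, since the mechanism is unknown and the evidence is limited. Mix aminated beads immediately before dosing, and size them again when exposure ends.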